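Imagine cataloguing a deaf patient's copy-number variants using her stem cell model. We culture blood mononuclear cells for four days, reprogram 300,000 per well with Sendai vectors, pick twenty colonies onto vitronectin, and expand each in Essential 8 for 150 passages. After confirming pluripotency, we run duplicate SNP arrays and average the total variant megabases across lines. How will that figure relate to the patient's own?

Let's start with what the array responds to: the amount and allele balance of DNA in the cells on the day we harvest them. It cannot tell whether a gain or loss came from the patient or arose in the dish. Her inherited variants should appear in essentially every line, and would ordinarily total roughly a few megabases or less at array resolution.

What else gives that signal? Each colony descends from a blood cell that may carry its own somatic changes, including receptor rearrangements if it was a lymphocyte, and reprogramming can add more. These are generally small or occasional contributions. Sendai vectors do not integrate, so they add nothing directly.

Then we have 150 passages, roughly one and a half to two years of selection for survival and fast growth. Pluripotent cells recurrently acquire gains of 20q11.21, 1q, 12p and 17q, or whole chromosomes, and that is ample time for such cells to take over. A 20q gain can rival her entire inherited total, while trisomy 12 adds about 133 megabases. Just three such trisomies among twenty lines would raise our mean by 20 megabases.

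Now suppose she had no detectable variants at all. We would still expect a substantial total. The abnormal lines could pass pluripotency tests, and duplicate arrays would agree because the changes are really there. Averaging would not cancel them, since both gains and losses add variant megabases.

So our figure will very likely overestimate her own, plausibly severalfold or more. We should catalogue her variants from uncultured blood DNA and use that as the baseline for checking early-passage lines. If only the late lines remain, variants with matching boundaries in nearly all twenty are our best candidates, although recurrent culture gains still need confirmation in a fresh sample from her.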